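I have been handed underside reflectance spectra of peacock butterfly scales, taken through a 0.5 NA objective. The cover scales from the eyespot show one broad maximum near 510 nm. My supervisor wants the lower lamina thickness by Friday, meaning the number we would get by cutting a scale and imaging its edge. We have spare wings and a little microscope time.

I need to take 20–25 nm off whatever thickness the optical fit returns. Lamina peaks and troughs tend to appear 40–80 nm to the red of where sectioned thickness puts them, so simply inverting the equation would overstate the answer.

For the fit, I use d = λ(m + ½)/(2n·cosθ). With n = 1.56, an average internal cosθ of 0.975 for this objective, and m = 1, I get about 251 nm. Provided the whole curve supports that order, my provisional answer is roughly 225–230 nm.

Could I instead trust the optics and blame the sections? A 5° tilt conceals only about 1 nm, and allowing for metal coating makes sections thinner still. The real cause remains unknown.

Experience differs between labs, so the microscope time should go toward checking our own offset. I will collect spectra and edge-on sections across several thicknesses, with at least twelve readings over three scales per sample, keeping cover and ground scales apart. Then I will fit one thickness correction and see whether it predicts specimens I held back.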